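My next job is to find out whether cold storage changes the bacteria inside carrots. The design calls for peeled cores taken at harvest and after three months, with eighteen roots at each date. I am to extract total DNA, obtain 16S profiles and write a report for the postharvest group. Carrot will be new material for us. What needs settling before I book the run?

Most of my DNA will be carrot, and bacterial primers pick up plastid and mitochondrial rRNA genes. If I just book the run, I risk paying mainly for those. Chloroplast-discriminating V5–V7 primers and a gel cut are sometimes sufficient and sometimes nowhere close, so the priority is to sequence three cores and a blank prepared that way.

With little host, I can carry on. With a lot, I'll need oligos that block the offending organelles in the first PCR, exact for carrot, mismatched to bacteria and capped with 3′ C3 spacers. They pay off in some labs' hands more than others', so I'll prepare each pilot extract both ways and compare bacterial share, then taxa at a common bacterial depth.

If that goes well, my report can safely say that blocking increased the bacterial fraction in our extracts with no consistent loss of taxa. Calling it unbiased would go too far, as would blaming carrot tissue itself for any failure of the primers and gel cut. I'll hold the booking until the pilot reads are in.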